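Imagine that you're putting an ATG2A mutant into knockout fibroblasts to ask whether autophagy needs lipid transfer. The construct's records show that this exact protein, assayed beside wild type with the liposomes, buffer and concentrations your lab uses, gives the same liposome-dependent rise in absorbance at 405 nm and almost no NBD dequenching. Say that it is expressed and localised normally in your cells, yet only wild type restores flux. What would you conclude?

You would conclude that the result supports a requirement for lipid transfer. Let's go through why that straightforward reading is right.

ATG2A has two jobs, tethering membranes and passing lipids between them. Experience with the purified proteins tells us to expect published transfer-deficient mutants to be poor tethers as well. The trouble comes when you use one whose tethering is impaired or has never been measured. Then failed rescue could reflect either job, and you have to say so.

Now look at what we have here. That rise in absorbance at 405 nm is the tethering readout, and it matches wild type. It belongs to this exact mutant, under comparable conditions. So the missing fluorescence signal isn't explained by a failure to bring liposomes together. We also know that the cells make the protein and put it in the right place.

You have no need for another liposome experiment. Cite the existing characterisation, show your expression, localisation and flux data, and write that the failed rescue supports a requirement for ATG2A-mediated lipid transfer.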